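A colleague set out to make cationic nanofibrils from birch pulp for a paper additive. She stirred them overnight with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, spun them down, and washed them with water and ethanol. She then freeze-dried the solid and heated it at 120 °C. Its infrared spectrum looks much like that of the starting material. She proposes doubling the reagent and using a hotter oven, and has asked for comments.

Neither change addresses the likely cause, which is that the silane left with the washings. Mild acid keeps silanols from condensing quickly, so the usual recipe depends on the oven to fix them. Because she washes first, even a large excess can be gone before heating begins.

She should move the reaction to pH 8. For each gram of dry cellulose, she should add 83 mL of 42 wt% methanolic silane to 333 mL water, adjust with dilute sodium hydroxide, and stir for two hours. This goes into 33 g of 3 wt% fibrils premixed with 133 mL methanol. After a second pH check, the mixture needs 24 hours of stirring at room temperature, which probably lets the silane condense enough to stay. Water washing, freeze-drying and one to three hours at her present oven temperature can follow.

An ethanol-washed sample should then show bands near 2850 and 1467 cm⁻¹ and a positive zeta potential, unlike untreated fibrils. She should also examine it by electron microscopy, since this route produces particles roughly 10 µm across.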